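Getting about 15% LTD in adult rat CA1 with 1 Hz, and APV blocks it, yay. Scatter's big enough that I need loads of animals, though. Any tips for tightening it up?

Your best gains will probably come from consistent timing, stricter baselines and more consistent slices. About 15% is respectable for adult CA1, so I'd keep the protocol and work through these in order.

1. Fix the time from dissection to the train. LTD at 1 Hz can be absent for the first three hours and build over the next few, even with stable baselines, so mixing early and late slices adds scatter. Try starting trains at five to seven hours. That window may differ on your rig, especially with a warm bath, so plot your existing LTD against time since dissection and work where it levels off.

2. Control for drift, since a 5% creep is a third of your effect. Require 20 to 30 minutes of baseline with less than 5% drift. Measure initial slope, track the fibre volley, and set exclusion rules in advance.

3. Standardise where you record. Dorsal and ventral slices differ in plasticity, so stick to one level, with both electrodes in mid stratum radiatum at a fixed spacing.

4. Set the stimulus from an input-output curve every time, at about 50% of maximum slope, because induction depends on how much you depolarise the cells.

5. Hold the bath steady. Aim for 30 to 32 °C, within half a degree, at 2 to 3 ml/min. Measure calcium and magnesium from stock solutions, as LTD is sensitive to their ratio, and keep it above 1.5.

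6. Keep the animals comparable. Use a narrow age range, handle them for a few days, and dissect at the same time of day, since acute stress can enhance LTD.

7. Average two slices per rat, about what fits that window on one rig, taking 50 to 60 minutes after the train from each. Your n is still animals, but each value is less noisy. For drug comparisons, run treated and control slices from the same rat in alternating order.

To see where the effort belongs, compare slices from the same rat in your existing data. If they disagree as much as slices from different rats, concentrate on timing, recording conditions and extra slices. If they agree, look at the animals and dissection days. A second, independent pathway that gets no 1 Hz train will also expose rundown.

If you still need too many rats, try enlarging the effect with 900 pairs at 1 Hz, 50 ms apart. Recheck APV afterwards, because pairs can recruit mGluRs.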